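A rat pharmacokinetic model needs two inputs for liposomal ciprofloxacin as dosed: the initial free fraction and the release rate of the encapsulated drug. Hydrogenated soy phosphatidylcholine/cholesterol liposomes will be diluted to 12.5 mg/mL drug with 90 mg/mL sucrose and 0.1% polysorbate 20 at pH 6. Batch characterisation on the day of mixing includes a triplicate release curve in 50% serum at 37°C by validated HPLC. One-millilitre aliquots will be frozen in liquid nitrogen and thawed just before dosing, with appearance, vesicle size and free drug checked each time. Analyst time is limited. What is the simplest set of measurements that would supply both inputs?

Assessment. Both inputs must describe the material entering the rat, which will have been frozen and thawed. The free fraction is already covered by the assay at each thaw, expressed against total drug. Any leakage caused by ice or polysorbate 20 will appear there, so it needs no separate study. Fusion and aggregation are likewise covered by sizing and appearance, and sucrose should limit both. Serum at 50% only approximates circulation, but it is a reasonable basis for a release constant, and additional media would do little for the analyst time spent.

The remaining question is whether a curve measured on the day of mixing still applies after thawing. Unchanged size and low free drug would seem to say so, yet intact vesicles holding solid drug would return those same results. Ciprofloxacin is ordinarily loaded to an internal concentration far above its solubility and can remain supersaturated. Ice formation can nucleate crystals within the vesicles, while external sucrose preserves the bilayer and a little surfactant may help it accommodate crystal growth. Any elongation could barely shift an average light-scattering diameter, and the crystals would still be assayed as encapsulated drug.

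That change would affect precisely the parameter sought. Efflux is driven by dissolved drug, so a crystalline core must dissolve before it can leave, giving slower release and possibly a differently shaped curve. The fresh measurement could then overestimate release in the rat, however well the HPLC is validated. Imaging the crystals is unnecessary because the model requires only their kinetic consequence.

The simplest sufficient set is free and total drug at thaw, plus the triplicate serum release curve moved from mixing day to aliquots frozen and thawed exactly as for dosing. Release should be fitted after subtracting the drug already free at time zero, so that it is not counted twice. Crystallisation is plausible enough to make the fresh curve unsafe, and there is high confidence that the thawed curve is appropriate whether or not it occurs.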